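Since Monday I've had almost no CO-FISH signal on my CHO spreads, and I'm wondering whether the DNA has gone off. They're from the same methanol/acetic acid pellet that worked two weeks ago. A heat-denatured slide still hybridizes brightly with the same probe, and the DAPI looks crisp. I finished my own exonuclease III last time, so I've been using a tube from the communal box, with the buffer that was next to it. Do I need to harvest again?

You probably don't need to harvest again. The pellet has already worked, and crisp DAPI with bright hybridization after heating says that the DNA and probe are fine. The likeliest problem is inactive communal exonuclease III or the wrong buffer, either of which leaves the target double-stranded.

1. Check both labels. Confirm that the enzyme is exonuclease III, that its concentration matches your old stock, and that the buffer is the recommended one, contains magnesium and was diluted correctly.
2. Get fresh or recently proven enzyme with its own buffer. Use your previous conditions, or about 3 U/µl for 10 minutes at room temperature.
3. Run three slides together: fresh enzyme with fresh buffer, communal enzyme with fresh buffer, and fresh enzyme with communal buffer. If the first works, the others identify the bad reagent. If slides are scarce, run only the first.
4. If all three fail, check the nicking step. Make fresh Hoechst 33258 at 0.5 µg/ml, stain for 15 minutes, and confirm that nobody has changed the 365 nm bulbs, exposure setting or lamp distance.

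Keep the pellet in fixative at minus 20°C meanwhile, and resuspend it in fresh fixative before dropping more slides.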